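A cultured blood-brain barrier is supposed to tell you which compounds cross a tight cell layer. I read today that layers made from mouse embryonic stem cells take about a week to tighten, while many human versions take two days. Nobody knows why, but booking the assay by the human calendar risks inflated permeabilities.

My other reading was on putting a gene back into a weakened leaf bacterium. Recovery can trail well behind the first appearance of the weakness, perhaps because the gene is expressed differently from a plasmid. Harvest early and the repair seems useless. In each case, a date that suits something quicker gets a working system written off.

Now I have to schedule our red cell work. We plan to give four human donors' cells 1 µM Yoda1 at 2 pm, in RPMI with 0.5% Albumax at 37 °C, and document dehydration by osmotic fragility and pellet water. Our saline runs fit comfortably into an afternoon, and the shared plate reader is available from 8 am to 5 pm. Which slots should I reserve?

Before choosing slots, I notice that the length of the session comes from a different preparation, so a slower response could fall wholly outside it. The saline afternoon is my human calendar, and closing time forces my early harvest. I'd get three hours at most, and go home believing that Yoda1 does nothing to cell water in medium.

Neither reading tells me how long to wait. That is a fact about red cells: at this dose, dehydration is detectable within 30 minutes in saline with 2 mM calcium, but only at about 6 hours in RPMI/Albumax, probably because it supplies less calcium. The curves coincide with vehicle for about the first 3 hours.

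I'll move dosing to 9 am and reserve 9:30, noon, 3 pm and 9 the next morning. Every slot needs donor-matched vehicle, and the first also gets a positive control dosed in the calcium saline. I'll keep enough cells to confirm the 6- and 24-hour shifts by wet and dry pellet mass.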